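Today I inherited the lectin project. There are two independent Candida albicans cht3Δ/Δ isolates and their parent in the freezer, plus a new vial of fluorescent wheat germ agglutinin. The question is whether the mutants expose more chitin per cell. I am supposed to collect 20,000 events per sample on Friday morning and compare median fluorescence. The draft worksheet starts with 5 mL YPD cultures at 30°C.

Growing all three strains on Winge agar is the change I most need to make. In YPD broth the mutants stay in chains, so each event would sum several cells' lectin signal. I can't count on sonication to split them, and gating alone could select odd cells.

I'll use 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Wednesday evening's streaks get 24 hours at 30°C, and Thursday's fresh restreaks get 14 hours at 30°C. On Friday I'll wash the cells straight off the plates into PBS, without any liquid culture, even Winge.

Separation on this agar is only thinly documented, so I'll tally cell bodies per particle over a few hundred particles per strain, beside a broth-grown mutant. If the isolates match the parent, I'll stain, gate by area versus width in forward and then side scatter, and compare singlet fractions. Otherwise I'll quantify single cells by microscopy.

Any increased chitin exposure in broth might not carry over, so my figure must specify the medium and growth phase.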